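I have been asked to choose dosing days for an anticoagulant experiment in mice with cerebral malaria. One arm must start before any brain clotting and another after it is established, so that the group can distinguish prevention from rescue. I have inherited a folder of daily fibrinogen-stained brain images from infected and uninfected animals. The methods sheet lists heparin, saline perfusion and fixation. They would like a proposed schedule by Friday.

Ordinarily I would find the first day with raised staining and begin prevention the day before, but that dates only clots anchored well enough to survive a flush. Early coagula drift and dissolve, and may precede those deposits by days. My prevention arm could really be a second treatment arm. The uninfected slides cannot warn me, because they were flushed too.

Above all, then, I need an onset date obtained without perfusion. On Friday I will propose this pilot.

First, I will schedule infected and uninfected mice for live imaging, beginning well before the slides turn positive. None will receive heparin, which would suppress what I am looking for.

At 48 and 24 hours before each session, I will give 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously. For the plasma channel, I will give 4 mL/kg of 2% Evans blue intraperitoneally.

With the mouse anaesthetised, I will thin the skull, stopping and irrigating to prevent heat damage. I need two-photon stacks from four to six sites, plus 15–45-minute recordings for fleeting events.

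Free fibrinogen will look dim, so I will count bright aggregates, keeping travellers apart from fixed blockages. I will also log dark stretches without flow, which might hold unlabelled clots.

Next I will perfuse and stain the same brains to see whether events I watched are missing. Each preparation gets its own control comparison, and each mouse counts once. If my earliest session already shows coagula, I must move earlier.

Prevention will start before the first detectable coagula, and rescue after perfusion-resistant deposits appear.

I should admit that the evidence is slim. Washout is likely, but turnover or low statistical power could also explain quiet early slides. My imaging date will apply to superficial cortex, and I will still need sections for anything deeper.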